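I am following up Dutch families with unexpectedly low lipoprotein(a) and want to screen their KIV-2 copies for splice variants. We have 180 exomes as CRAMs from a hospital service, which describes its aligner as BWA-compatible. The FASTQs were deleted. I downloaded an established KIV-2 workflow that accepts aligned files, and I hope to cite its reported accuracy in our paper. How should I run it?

That accuracy belongs to the whole pipeline, including the original genome mapping. A compatible aligner may trade reads between KIV-2 and its lookalikes differently, and the workflow's single-unit realignment sees only what was extracted.

Your priority is therefore to recover paired FASTQ from the entire CRAMs, grouped by read name. Align all of it to the whole genome with the aligner, version, options, and reference used in the workflow's validation. Support for this precaution is limited, but drop it only if headers prove the pipelines identical or several exomes give the same calls by both routes.

Then predict KIV-2B status by counting LPA reads bearing a motif across the T allele at position 86 of KIV-3 exon 1. Use the mean plus two standard deviations in comparably sequenced known noncarriers as the cutoff. Above it, take all of KIV-2. Otherwise, exclude the KIV-2B unit's first-exon region. Keep boundaries tight and retain multimappers. This imperfect marker is established only in Europeans.

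After realigning and calling, report your own accuracy against repeat-specific amplicons, split by subtype.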